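Give MTAP inhibition 12 days before calling a line resistant

When screening cultured cells against an MTAP inhibitor, it is unsafe to call a line resistant after a short assay just because the positive control responded. That control shows that the drug works, but not that the exposure is long enough for another line. In prostate cancer lines given the inhibitor MTDIA plus 20 µM of the MTAP substrate methylthioadenosine (MTA), the IC50 falls more than a thousandfold between days 4 and 12, into the nanomolar range.

Extend the assay and add 20 µM MTA. Without added MTA, these cultures remain insensitive even at day 12. Seed 125,000 cells per well in six-well plates, in triplicate, in 2 mL RPMI with 10% fetal bovine serum and 1% penicillin-streptomycin. After 24 hours, add vehicle or MTDIA from 1 nM to 1 mM, with and without MTA, including MTA-only wells. Refresh medium and compounds every 48 hours. Every 96 hours, trypsinize, count about 2% of the cells by trypan blue exclusion, and replate the rest into a larger vessel. Determine absolute IC50s on days 4, 8 and 12, and report each with its duration and MTA concentration. Day 8 can still miss a sensitive line.

MTAP breaks down MTA, a by-product and inhibitor of polyamine synthesis. MTAP protein rises early during treatment in slow-responding prostate cells, so compensation is a possible explanation for the delay. Slower division or larger polyamine reserves could also explain it, so do not rely on an MTAP blot to choose the assay length. The longer assay works whichever explanation is right.

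To check an apparently resistant line, carry it to day 12 with vehicle, 100 nM MTDIA, 20 µM MTA and both compounds, counting every four days. Clearly fewer cells with the combination than with MTA alone means the line responds.

The delay occurs with MTDIA in the MTAP-expressing lines LNCaP, PC3 and DU145. FaDu head and neck cells, a known sensitive line, respond within six days with added MTA, and an early positive result remains valid. The need for added MTA applies to culture, since LNCaP xenografts respond without it. Other inhibitors, primary cells and cultures beyond 12 days are untested, so treat an early negative in a new system as unresolved.

By default, run 12 days with 20 µM MTA and an MTA-only control before excluding a line or using it as a nonresponsive comparator.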